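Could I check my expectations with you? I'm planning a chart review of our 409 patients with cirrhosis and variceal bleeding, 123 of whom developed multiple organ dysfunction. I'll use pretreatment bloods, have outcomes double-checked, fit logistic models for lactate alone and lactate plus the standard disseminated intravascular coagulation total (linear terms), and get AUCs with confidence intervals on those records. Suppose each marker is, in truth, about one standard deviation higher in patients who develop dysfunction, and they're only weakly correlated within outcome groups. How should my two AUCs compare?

An AUC is the chance that a randomly chosen patient with dysfunction scores higher than one without. For a roughly normal marker with similar spread in both groups, a separation of one standard deviation gives about 0.76. Logistic regression makes a weighted sum of your two markers, and because they are only weakly correlated, the second adds mostly new information. With a correlation between zero and 0.2, the separation grows to about 1.3 to 1.4 standard deviations.

You are scoring the models on the records used to fit them, so could overfitting account for that gain? That would take many fitted terms relative to events, or a search through candidate predictors. You have two prespecified linear terms and 123 events, so the optimism should be roughly 0.005 or less, far too small to matter.

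So I'd expect about 0.76 for lactate alone and 0.82 to 0.84 with the coagulation score added, each with a 95% interval of roughly ±0.05. Those intervals may overlap, but a paired comparison should usually show the improvement clearly.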